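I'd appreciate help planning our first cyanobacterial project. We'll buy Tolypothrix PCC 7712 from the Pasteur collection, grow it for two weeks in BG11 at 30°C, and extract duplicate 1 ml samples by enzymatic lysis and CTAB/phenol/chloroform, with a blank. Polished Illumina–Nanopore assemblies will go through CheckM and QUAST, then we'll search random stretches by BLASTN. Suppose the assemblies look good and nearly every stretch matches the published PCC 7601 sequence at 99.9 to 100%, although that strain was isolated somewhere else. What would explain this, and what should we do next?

Identity of 99.9 to 100% across random stretches is what you see between very close strains of one species. It is close enough to make one ask whether PCC 7601 got into the sample, which CheckM would not reveal. But its DNA would have to dominate both extractions, and this is your first cyanobacterial project, with one strain bought directly from the collection. You have no evident source of PCC 7601, and trace carryover at a sequencing facility could not dictate the consensus on two platforms.

The explanation is that PCC 7712 and PCC 7601, also called Fremyella diplosiphon, are very close relatives. Different isolation sites are no obstacle, since cyanobacteria disperse widely and strain numbers denote isolates, however similar.

Next, calculate whole-genome average nucleotide identity and aligned fraction, then align the genomes to list SNPs, indels, rearrangements, transposon insertions and plasmid differences. Compare those with traits such as chromatic acclimation, heterocyst formation and growth without combined nitrogen, because a few mutations can give nearly identical strains quite different physiology.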